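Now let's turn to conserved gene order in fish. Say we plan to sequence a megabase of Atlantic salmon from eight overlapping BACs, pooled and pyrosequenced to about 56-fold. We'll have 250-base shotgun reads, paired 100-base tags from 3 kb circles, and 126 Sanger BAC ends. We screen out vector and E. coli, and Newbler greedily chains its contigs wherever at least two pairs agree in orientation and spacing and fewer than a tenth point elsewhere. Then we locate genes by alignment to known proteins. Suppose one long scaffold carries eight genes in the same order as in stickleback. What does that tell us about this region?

I'll picture myself as this stretch of salmon DNA. I am cut from a chromosome and copied in E. coli as a low-copy BAC, where my gene order is usually stable. Then I am pooled and sheared, and my long-range order survives only in read overlaps, 3 kb pairs and BAC ends. Does the assembler put me back as I was?

My main hazard is repeats. Salmon is rich in transposons longer than a 250-base read, so one of my contigs could be joined to a false neighbour. But the pool contains only a megabase, 3 kb pairs span many of those repeats, and the rule against conflicting links tends to leave ambiguous joins unmade. I am more likely to end up in pieces than scrambled, and the BAC ends provide a longer-range check. More decisively, Newbler knows nothing about stickleback. For misjoins to explain the result, they would have to turn a different order into precisely the stickleback one. Errors overwhelmingly destroy such agreement, although a small misplacement between genes could go unnoticed.

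I also have a near twin from the salmonid genome duplication. Could a BAC from that copy have entered the pool? It is possible, but the copies are generally divergent enough, especially outside exons, to assemble separately, and the overlapping clones support one locus. Even a mixture would be unlikely to invent this order. Protein alignment then locates my genes without rearranging them.

I would read this as real conserved gene order. The eight genes most likely lay in this arrangement in the common ancestor of salmon and stickleback, and have kept it in both lineages, including through the salmonid duplication in this copy. It also supports the scaffold's accuracy at the scale of genes. The conclusion covers the interval those genes span, and does not establish the state of the duplicate region or that selection maintained the order.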